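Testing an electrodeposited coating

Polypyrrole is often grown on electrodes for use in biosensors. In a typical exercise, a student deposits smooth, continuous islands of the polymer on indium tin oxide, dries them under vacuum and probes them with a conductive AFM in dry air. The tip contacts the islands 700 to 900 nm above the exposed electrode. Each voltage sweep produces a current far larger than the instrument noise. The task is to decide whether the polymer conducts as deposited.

These curves can be read directly. Fit dI/dV around zero bias and take a slope well above noise as qualitative evidence of conduction.

A height calibration against known insulators and conductors becomes necessary when the tip comes within about 20 nm of the electrode, where leakage may supply the signal. That distance is not agreed between laboratories and should be checked on one's own instrument before studying very thin deposits. Here, at least 700 nm of continuous polymer separates tip from electrode, so the student can conclude that the islands conduct.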